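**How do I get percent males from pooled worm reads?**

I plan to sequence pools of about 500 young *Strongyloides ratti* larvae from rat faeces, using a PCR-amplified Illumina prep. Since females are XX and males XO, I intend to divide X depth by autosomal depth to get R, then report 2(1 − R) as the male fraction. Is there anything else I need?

**Best answer:** You need known females, matched for stage and prep. In libraries like yours, all-female infective larvae give a ratio around 0.7, which your formula turns into 60% males. Only one dataset underlies that number, and labs get different results, so measure your own female ratio, b.

If it is low, try 2(1 − R/b). This assumes that both sexes share the bias and yield equal DNA per larva, and its real-world accuracy is still unknown. If b comes out close to 1, keep your formula.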